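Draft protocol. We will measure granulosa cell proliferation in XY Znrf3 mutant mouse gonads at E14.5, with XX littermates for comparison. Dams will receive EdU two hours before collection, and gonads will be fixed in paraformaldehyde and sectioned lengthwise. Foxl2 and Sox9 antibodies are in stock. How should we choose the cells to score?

Comments. Whatever rule you choose will be carried from normal tissue into abnormal tissue, where other populations may satisfy it and lend their properties to your target. Helper T cells bearing CD25 and CD127, for example, are mostly conventional in blood, yet can resemble regulatory cells in breast tumours.

Here the tempting rule is Foxl2-positive, Sox9-negative. In this mutant it also admits supporting-like cells, which expand and take on ovarian expression, so your EdU index would blend two populations. They appear to reach the poles, so omitting the rete and interstitium won't remove them, and those richest in Foxl2 have the least of their own marker, Pax8.

1. Stain Foxl2, Sox9 and Pax8 together, setting the Pax8 threshold from negative-control background.
2. Score EdU in Foxl2-positive cells lacking both other markers, and separately in Foxl2/Pax8 double positives.
3. Label the first index provisional, since no known marker cleanly separates these types.
4. Confirm identities by single-cell RNA sequencing before attributing the rate to granulosa cells.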